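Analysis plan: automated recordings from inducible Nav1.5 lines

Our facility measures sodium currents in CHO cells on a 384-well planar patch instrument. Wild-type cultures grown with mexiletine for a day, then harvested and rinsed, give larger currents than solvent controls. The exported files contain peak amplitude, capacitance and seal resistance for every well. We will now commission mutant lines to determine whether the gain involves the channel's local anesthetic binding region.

The first line commissioned will be Y1767A, with F1760A as an optional second. Although F1760 dominates acute block, mexiletine can still raise current when it is mutated. Screening F1760A alone could therefore lead us to dismiss the region wrongly, however many wells we record. Y1767A is the substitution expected to remove the gain.

Each independent induction, including wild type, will be divided between 100 µM mexiletine and solvent for 24 hours. Washed cells from both arms will share a plate. Recordings will use roughly 15 mM external sodium and a holding potential near −140 mV, with full availability verified for every line.

We will report treated divided by control peak current density. The primary test is the line-by-treatment interaction, with wells nested within inductions and replication set from pilot variance. We predict ratios above one for wild type and F1760A, and close to one for Y1767A.

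This prediction rests on limited evidence. We will inspect baseline current and gating, since a folding or gating defect could mimic lost binding.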